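Routine warming or cooling can remove a fragile activity while leaving a sample outwardly unchanged. Heat the plasma in a mosquito's artificial meal, and it still passes for blood. Yet some components are disabled, and the insect's Wolbachia bacteria may no longer show their usual rise in transcripts.

Freeze an extract containing the enzyme catechol 1,2-dioxygenase, and its activity can disappear, though we don't know why. The gene then seems nonfunctional. In either field, a consequence of handling gets reported as biology.

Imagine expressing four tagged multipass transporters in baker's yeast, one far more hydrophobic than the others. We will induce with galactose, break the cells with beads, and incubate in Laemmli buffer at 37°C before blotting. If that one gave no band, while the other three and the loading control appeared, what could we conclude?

Again we would be seeing only what survives a temperature step, and three tolerant proteins cannot speak for a fourth. Declaring it unexpressed could repeat the enzymologist's mistake. In malaria parasites, even 37°C can conceal a very hydrophobic protein while other multipass proteins are detected, probably because it aggregates. In yeast, that is a suspicion to test.

Record expression as unconfirmed, and try room temperature before changing the construct. Take fresh cells, break them, digest with DNase I, and add an equal volume of 2× Laemmli buffer. Compare 45 minutes at room temperature and at 37°C, alongside untagged yeast. Better still, include that pair on the first blot.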